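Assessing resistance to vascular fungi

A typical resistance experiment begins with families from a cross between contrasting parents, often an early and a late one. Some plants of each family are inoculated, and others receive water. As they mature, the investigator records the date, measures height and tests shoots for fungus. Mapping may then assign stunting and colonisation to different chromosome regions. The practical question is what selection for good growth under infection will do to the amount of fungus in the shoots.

Two traits that each vary with development time can be correlated even when their mapped loci differ. The map alone therefore cannot show that selection on one will leave the other unchanged.

Record days to maturity in uninoculated controls (D), because infection alters the schedule. Express mean inoculated height as a fraction of mean control height (H), and score colonisation (C) at a matched developmental stage. Then, before predicting anything, multiply r(H,D) by r(C,D). The product is the correlation that timing alone would produce.

In Arabidopsis with Verticillium, slow families can retain less height and also carry less fungus. The two negative correlations give a positive product of around 0.3, so keeping the healthiest-looking families mildly favours fungal spread.

The association left after allowing for timing is [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)]. Resample families for an interval, treat each season separately, and select for both traits directly.

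These correlations do not prove causation, and support for their direction comes from limited greenhouse material. Brassica crops can show the opposite relationship, so estimate both developmental correlations in every new population.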